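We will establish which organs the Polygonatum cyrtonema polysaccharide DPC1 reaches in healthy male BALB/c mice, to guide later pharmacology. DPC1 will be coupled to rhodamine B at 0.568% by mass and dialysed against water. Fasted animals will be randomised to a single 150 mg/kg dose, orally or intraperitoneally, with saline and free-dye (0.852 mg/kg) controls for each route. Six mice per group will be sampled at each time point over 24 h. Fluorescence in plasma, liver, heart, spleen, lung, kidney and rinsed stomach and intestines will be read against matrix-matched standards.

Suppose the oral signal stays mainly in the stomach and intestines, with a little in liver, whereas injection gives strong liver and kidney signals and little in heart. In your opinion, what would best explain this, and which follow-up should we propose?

Let's follow the dose from the syringe. Given orally, a hydrophilic polysaccharide crosses the epithelium poorly, so most stays in the gut, where it can adhere to mucus, be fermented or leave in faeces. Rinsing discards the luminal share, so we measure only what adheres to or enters the wall. Injection bypasses that barrier. Much peritoneal drainage reaches the liver through the portal vein, and the kidney filters small circulating chains, while the heart has no comparable clearance role.

Could the dye injure those organs and create the pattern? We are giving only 0.852 mg/kg once, far below acutely toxic rhodamine B doses. Damage sufficient to redirect distribution within 24 h is unlikely, and ordinary physiology already explains the result.

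Next, the dye could part company with the polymer, or survive dialysis as a contaminant. A small absorbed fraction could explain the faint oral liver signal, so we shouldn't call that intact DPC1 yet. It is much less likely to explain the whole contrast between routes, because free dye is readily absorbed orally, and our matched controls will show its pattern.

Our best explanation is therefore poor oral absorption, with hepatic uptake and renal clearance after injection. We should propose gut-focused pharmacology for oral DPC1, starting with microbial fermentation and intestinal barrier and immune effects. Alongside that, we should collect gut contents, rinses, faeces and urine for a mass balance, and run fluorescence size-exclusion chromatography on fresh plasma, liver and kidney extracts to establish how much signal remains polymer-bound.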